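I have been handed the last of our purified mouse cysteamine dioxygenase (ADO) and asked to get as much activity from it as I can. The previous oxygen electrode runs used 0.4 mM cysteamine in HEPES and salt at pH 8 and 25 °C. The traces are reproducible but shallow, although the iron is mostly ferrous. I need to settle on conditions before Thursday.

Shallow traces like these arise because 0.4 mM is far below KM, so the rate follows kcat/KM, which is low in plain buffer. My best lever is concentrated glycerol. At 55% I can expect roughly sevenfold faster turnover despite the viscosity, apparently because it helps cysteamine bind the ferrous iron through both thiolate and amine. A few percent would do little. Sucrose and PEG-200 inhibit, and so would my usual bovine serum albumin.

For 1 mL at 55% by volume, I need 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. That leaves 222 µL for water, enzyme and fresh cysteamine, which goes in last. I must count glycerol from the enzyme stock and equilibrate thoroughly with air, since oxygen transfer will be slower.

The evidence is thin, so I will compare initial rates at 0, 40 and 55% against enzyme-free controls. Oxygen uptake can be uncoupled from product formation, so I will also measure hypotaurine, using glycerol-matched standards, before choosing.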